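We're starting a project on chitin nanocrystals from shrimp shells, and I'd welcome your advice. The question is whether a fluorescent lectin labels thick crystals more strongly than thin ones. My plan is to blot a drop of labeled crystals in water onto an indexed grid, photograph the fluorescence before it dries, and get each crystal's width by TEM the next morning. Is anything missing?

You're missing a check that tomorrow's crystal is the one you photographed today. With GFP-labeled bacterial cellulose nanocrystals, that workflow loses track of individuals, because they move and tend to gather into clumps between images. Photographing them already dry gives a much weaker signal. Deposition in 1% gelatin, which seems to hold them in place, allows them to be identified again. Chitin with a lectin is a different combination, so let a small pilot choose your preparation.

Split a dilute labeled suspension in two. Add an equal mass of 2% food-grade gelatin to one half and an equal mass of water to the other. Give both 15 minutes at 45 °C and let them cool to room temperature. Using grids from one box, allow 5 µL of each to settle for 2 minutes, then blot. Note the positions of around 20 spots in the open squares of each wet grid. After drying, score each position by TEM for an unmoved, unclumped crystal.

Choose gelatin for the lectin study if it delivers more such matches with edges sharp enough to measure widths.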